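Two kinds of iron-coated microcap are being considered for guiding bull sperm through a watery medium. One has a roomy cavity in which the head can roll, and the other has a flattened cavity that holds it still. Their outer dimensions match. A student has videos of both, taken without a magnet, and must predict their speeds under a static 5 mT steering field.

**1. Does similar outer drag imply similar speed?**

No. The flagellum responds to the way the head is held, which can matter as much as drag. A cavity that locks the head tends to give a higher beat frequency and a faster swimmer. Each design therefore needs its own baseline, measured from positions smoothed over about 0.1 seconds.

**2. What should the student predict with the field on?**

She should multiply each baseline by about 1.6, since the unadjusted values could be roughly 40% too low. The field increases the distance covered per beat while leaving frequency about the same. Restraint of the head's sideways rotation probably changes the waveform, although this has not been observed directly.

**3. How can she test a factor that has so little evidence behind it?**

She should record both designs with and without the field, using three seconds at around 500 frames per second, and compare frequency f and distance per beat v/f. A single cell should gain and lose speed as the field is switched. Motionless empty caps would rule out magnetic pulling.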